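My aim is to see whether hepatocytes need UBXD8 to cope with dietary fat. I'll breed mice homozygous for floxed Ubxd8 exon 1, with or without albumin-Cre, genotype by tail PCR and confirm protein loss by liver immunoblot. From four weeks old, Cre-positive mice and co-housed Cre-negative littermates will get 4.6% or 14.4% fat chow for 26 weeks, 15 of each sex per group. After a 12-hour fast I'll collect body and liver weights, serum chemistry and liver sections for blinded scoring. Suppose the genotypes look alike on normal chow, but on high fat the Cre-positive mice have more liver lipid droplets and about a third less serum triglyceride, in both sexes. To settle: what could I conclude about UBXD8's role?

Let's begin with what we are measuring. Droplets show fat stored in the liver, while serum triglyceride after a 12-hour fast mostly reflects hepatic VLDL output balanced against clearance. Fasting itself sends fat to the liver, but both genotypes fast equally. If UBXD8 were dispensable, we would expect littermates to look alike on each diet.

Could we be deleting it elsewhere? To explain this pattern, we would need substantial recombination in a tissue such as intestine or fat. Albumin-Cre is strongly liver-restricted, so that is unlikely. It can also delete in bile duct cells through their shared fetal precursors, but those cells are a poor explanation for hepatocyte droplets with low serum triglyceride. The immunoblot confirms loss in the intended organ.

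Could Cre itself give the signal? Only one group carries it, but albumin-Cre alone is generally metabolically quiet. It would have to cause both diet-dependent fat accumulation and a one-third fall in triglyceride in both sexes, which is much less plausible than an effect of the deletion.

The real limit concerns mechanism. Lower serum triglyceride could reflect less secretion or faster clearance, and more droplets could reflect greater uptake, more synthesis or less breakdown. Reduced export explains both observations economically, whereas simply eating or absorbing less fat would tend to reduce liver fat too. Still, these measurements don't give us a rate.

We can conclude that hepatocyte UBXD8 is needed for normal lipid handling on this higher-fat diet in both sexes, while being dispensable for these endpoints on normal chow. Its loss promotes liver fat accumulation and lowers fasting serum triglyceride, most likely through impaired VLDL secretion. To establish that mechanism, we would measure triglyceride and apoB appearance after blocking clearance with poloxamer 407.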